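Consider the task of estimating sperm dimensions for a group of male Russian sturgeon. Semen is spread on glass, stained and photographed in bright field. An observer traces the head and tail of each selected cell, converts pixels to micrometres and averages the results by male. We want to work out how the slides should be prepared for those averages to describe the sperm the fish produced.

Start from what enters each reading:

Recorded head size = true size + change during preparation + tracing error.

Recorded tail length = true length − unseen portion + tracing error.

Averaging reduces random tracing error but leaves both middle terms, even when all slides are treated identically. The preparation must therefore make both small at once.

With Diff-Quik, exposure time controls both. Around five seconds per solution spares the head but scarcely reveals the tail. Longer exposure enlarges the head, fixed or not, before the tail becomes clear. Plain eosin poses a similar conflict. Since no known timing meets both conditions, the stain itself must change.

Spermac meets both, giving sizes near those from electron microscopy. Apply its fixative for 5 minutes, air-dry at 37 °C for 15 minutes, and use solutions A, B and C for 1 minute apiece, each followed by tap water. Once dry, measure about 30 cells per male at 1000×.

Support for this is narrow, so verify the first condition by comparing stained heads with unstained ones, especially with another species or fixation.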